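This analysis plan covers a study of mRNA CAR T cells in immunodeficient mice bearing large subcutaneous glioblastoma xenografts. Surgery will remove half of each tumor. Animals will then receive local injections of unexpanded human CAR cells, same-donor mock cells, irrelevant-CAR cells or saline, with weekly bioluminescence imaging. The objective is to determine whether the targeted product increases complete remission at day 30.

**Endpoint rationale.** Remission becomes uninformative after near-total resection, when locally injected human T cells can clear most small remnants without any CAR. Tumor burden during days 2–8 is then the better endpoint. Here half of a large tumor remains, and control tumors are expected to progress even with a quarter left. Day-30 remission therefore remains primary.

**Definition.** Remission means no palpable tumor and background bioluminescence, assessed blind. Animals that die or reach a humane endpoint earlier count as failures.

**Allocation.** Mice will be randomized within strata of postoperative signal.

**Sample size.** For 80% power at two-sided 5% significance, each arm requires about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice. A target remission rate of 0.50 against an assumed control rate of 0.10 gives 17. We will enroll 22 to allow for exact testing and surgical losses.

**Analysis.** Fisher's exact test will compare CAR with mock cells, and we will report the difference in proportions with its 95% interval. The irrelevant-CAR comparison will assess specificity. Survival and graft-versus-host disease are secondary outcomes.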